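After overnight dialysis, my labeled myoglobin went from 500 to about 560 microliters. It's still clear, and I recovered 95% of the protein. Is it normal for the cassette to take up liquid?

Yes, that's normal. A 12% volume increase is common after overnight dialysis, and a clear solution with 95% recovery is a good result. Water enters when the sample starts with more dissolved material than the bath, such as salt, glycerol or DMSO from the labeling reaction, because it crosses the membrane faster than those solutes leave.

Just use the new concentration for your next step. With that recovery and volume, it should be about 85% of what you started with. If you measure it by absorbance, remember that the heme, and possibly your label, contributes at 280 nm.

If you need it more concentrated, a brief spin in a 3 kDa centrifugal concentrator will do it. Otherwise, carry on with it as it is.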